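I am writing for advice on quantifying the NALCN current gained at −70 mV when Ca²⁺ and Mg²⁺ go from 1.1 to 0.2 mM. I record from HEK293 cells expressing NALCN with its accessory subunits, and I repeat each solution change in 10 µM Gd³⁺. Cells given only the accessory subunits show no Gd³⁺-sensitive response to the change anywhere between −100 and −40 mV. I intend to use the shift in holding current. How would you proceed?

Go ahead with the holding current. It becomes unreliable when the cell has a second conductance that responds to both low divalents and Gd³⁺. Neocortical neurons can have one, a voltage-dependent outward current that obscures NALCN near rest, and there one estimates NALCN at −100 mV and scales by driving force. Your cells lacking NALCN show no such response across the relevant voltages, so the host contributes nothing to cancel your signal.

Hold at −70 mV with leak subtraction off, and let the current settle in each solution. Average a stable stretch, then calculate [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)] for every cell. Return to normal divalents before adding the blocker to confirm that the baseline recovers, because a failing seal also looks like leak. Report the mean and spread next to your controls.

Extrapolating from −100 mV would only add an assumption here. Expressed NALCN can lose conductance as the membrane hyperpolarizes, so a scaled figure could fall short of what you can measure directly.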